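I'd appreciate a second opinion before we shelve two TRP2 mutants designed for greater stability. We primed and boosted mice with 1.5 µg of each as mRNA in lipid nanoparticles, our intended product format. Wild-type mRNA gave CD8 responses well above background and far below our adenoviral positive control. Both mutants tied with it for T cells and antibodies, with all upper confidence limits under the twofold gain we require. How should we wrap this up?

You can shelve both. A tie deserves suspicion when the candidates were delivered by a potent adenoviral vector, where each transduced cell may make enough antigen to conceal a design difference even at low doses. Your candidates were compared as low-dose mRNA, and adenovirus served only as a control. That control shows that the mice and the assay had room to register a stronger response.

Finish with the ordinary analysis.

1. Confirm from the batch records that RNA integrity and encapsulation were comparable.
2. For each endpoint, measured against wild-type TRP2, subtract the wild-type group's mean log10 response from each mutant group's mean.
3. Convert the differences and their confidence limits back to ratios, and plot them against your twofold threshold. Show the individual animals alongside.
4. Record that both mutants were dropped because their upper limits fell short of that threshold.

Word the conclusion as excluding a twofold benefit in this mouse model, since smaller effects remain possible. There is no need to build another delivery format for this decision.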